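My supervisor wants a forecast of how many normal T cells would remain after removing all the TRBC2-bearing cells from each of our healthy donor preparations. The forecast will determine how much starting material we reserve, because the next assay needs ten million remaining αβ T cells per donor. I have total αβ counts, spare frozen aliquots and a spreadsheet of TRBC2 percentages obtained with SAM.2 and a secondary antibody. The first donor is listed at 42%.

My forecast depends on whether the unstained cells really lack TRBC2. Taking 42% at face value leaves 58%, so I would reserve about 17 million αβ cells before handling losses. If the true figure were 62%, I would need about 26 million.

An error that large is possible. Indirect SAM.2 staining can leave a third or more of the positives too dim to count, and a fluorescence-minus-one tube would not warn me. The shortfall depends on the donor, and laboratories disagree about reagent performance, so I must check our stain and cannot borrow a correction factor.

First, I will stain aliquots from several donors for both chains, using directly conjugated JOVI.1 for TRBC1, alongside CD3, TCRγδ and a viability dye. I will try JX1.1 or KFNM in parallel with SAM.2. I must make sure that nothing weakens JOVI.1 and that the secondary picks up only its own primary.

Next, I will select live, single CD3+TCRγδ− lymphocytes. An acceptable reagent should give two distinct clouds, around 1–2% double positives and at most about 3% double negatives. Its TRBC2 count should come within a few points of the TRBC1-negative count. Discarding excess double negatives and rescaling would leave me with a biased answer.

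Then I will measure every preparation with the reagent that passes. With f as the TRBC2+ fraction of all αβ cells, the minimum input is 10 million / (1 − f), to which I will add an allowance for handling losses.

If nothing passes, I can infer f from the fraction below the valley between two clean TRBC1 peaks. I would label it as inferred, since it omits double positives and is inflated by stray γδ cells or missed TRBC1+ cells. That option holds only for healthy, resting material. Any later patient preparations will need both stains, because TRBC1 alone can show false dim subsets and tumors may display neither chain.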